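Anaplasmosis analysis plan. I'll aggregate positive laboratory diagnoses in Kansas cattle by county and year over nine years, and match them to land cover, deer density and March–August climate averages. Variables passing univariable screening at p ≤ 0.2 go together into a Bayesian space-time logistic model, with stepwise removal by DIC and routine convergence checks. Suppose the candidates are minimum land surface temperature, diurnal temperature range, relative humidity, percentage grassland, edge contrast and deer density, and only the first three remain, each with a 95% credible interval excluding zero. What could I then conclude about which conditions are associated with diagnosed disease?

Each processing step does something besides its intended job. Averaging over March–August smooths the climate measurements and can make them resemble one another, since humid air limits night cooling, raising minimum temperature and narrowing the daily range. Collinearity could therefore destabilize the coefficients. To overturn the result, it would have to leave the model unable to separate the three variables. That usually produces wide intervals and makes one variable dispensable by DIC. Here all three survive together with intervals excluding zero, so severe redundancy is unlikely, although selection makes the intervals somewhat optimistic.

Aggregating laboratory positives also brings in cattle numbers and veterinary submission habits. These would have to track climate beyond what the spatial and temporal terms absorb to create the associations. Some contribution is possible, but it chiefly limits claims about true infection risk, whereas the question concerns diagnosed disease.

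The supported conclusion is that March–August minimum land surface temperature, diurnal temperature range and relative humidity are each associated with county-level odds of diagnosed anaplasmosis, conditional on the other two and the space-time structure. Each coefficient's sign gives the direction, and its exponential gives the odds ratio per unit. Grassland, edge contrast and deer density did not improve this model enough to be retained, which does not show that they are biologically irrelevant. The climate associations are compatible with effects on tick vectors, but do not establish causation or risk to individual animals.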